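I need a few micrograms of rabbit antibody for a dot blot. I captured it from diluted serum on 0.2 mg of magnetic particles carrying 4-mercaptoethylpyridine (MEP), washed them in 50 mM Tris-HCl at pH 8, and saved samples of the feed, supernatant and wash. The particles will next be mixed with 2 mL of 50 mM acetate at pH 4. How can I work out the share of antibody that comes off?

The usual eluent is 50 mM acetate at pH 4, and its flaw is that it can leave most antibody bound in dense suspensions, around 20 mg/mL. A mass balance shows whether that matters here.

Acid makes ligand and antibody repel each other, and antibody divides between surface and liquid. Let the dissolved concentration be A, and approximate the amount bound per milligram as KA. Volume V then holds VA, while particle mass m holds mKA. The released fraction is

f = VA/(VA + mKA) = 1/(1 + Kc), where c = m/V.

Your 0.2 mg in 2 mL gives only 0.1 mg/mL. At a given K, the retention term is two hundred times smaller than in a dense slurry, and buffer is plentiful relative to particles. Stronger acetate would risk purity for little gain.

Go ahead with 50 mM acetate, mix for ten minutes, separate magnetically and neutralize the liquid. Results vary between laboratories, so confirm release with an antibody-specific assay, dividing the eluted amount by (feed minus unbound minus wash).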